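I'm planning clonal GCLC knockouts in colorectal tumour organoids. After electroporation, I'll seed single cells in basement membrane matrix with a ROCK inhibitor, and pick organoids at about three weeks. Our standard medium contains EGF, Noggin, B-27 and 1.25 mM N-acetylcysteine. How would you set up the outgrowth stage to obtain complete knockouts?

Reply: Death from dissociation is the usual concern, but your matrix and ROCK inhibitor already address it.

What remains is that you are cutting off a multipurpose metabolite in a medium that merely looks protective. A precursor cannot restore a product when the blocked step lies between them, and a protectant covers only one kind of damage.

N-acetylcysteine supplies cysteine upstream of GCLC, and the vitamin E in B-27 guards against ferroptosis. Neither compound rescues GCLC-null pancreatic cancer cells, which can die largely by apoptosis. If your organoids are similar, you would pick mostly unedited or partly edited survivors, and might blame the guide. That is only a suspicion, as the evidence comes from flat cultures and is mixed between labs.

To check, split the edited cells between your standard medium and the same medium with fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Use plain glutathione, since the ethyl ester cannot be trusted to replenish the cells. Keep both additives, because in pancreatic cells glutathione alone permits four days of growth but scarcely any colonies. Include control-guide cells in each medium to reveal toxicity. Then pick small organoids as well as large ones, and compare the numbers of nulls confirmed by sequencing and immunoblot.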